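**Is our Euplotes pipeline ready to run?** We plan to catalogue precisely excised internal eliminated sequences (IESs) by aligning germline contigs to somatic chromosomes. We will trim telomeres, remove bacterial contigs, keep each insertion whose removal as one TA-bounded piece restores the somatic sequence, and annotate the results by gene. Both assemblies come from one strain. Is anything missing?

**Best answer.** Your third step discards candidates on a single requirement, and nothing examines them afterwards. A rule modelled on ordinary positives tends to lose unusual ones as a class. Water microbiologists who count only blue-green colonies on one Pseudomonas agar miss the many genuine colonies tinged with brown.

Your rule expects one element per gap. In Paramecium, two IESs separated by a few retained bases align as one insertion. Cutting between its outer TAs removes the spacer too, so the junction is wrong and both are rejected. I would suspect the same undercount in Euplotes, though that needs checking.

Save the failures and test them as tandem pairs before finalizing, along with any sites found only by pile-ups of germline read ends. Look for two nearby TAs at the somatic junction and the same TAs and spacer inside the insertion. Accept two TA-bounded parts if each reaches your own confident set's minimum length and removing both restores the somatic sequence exactly. Confirm with reads spanning the spacer and outer junctions.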